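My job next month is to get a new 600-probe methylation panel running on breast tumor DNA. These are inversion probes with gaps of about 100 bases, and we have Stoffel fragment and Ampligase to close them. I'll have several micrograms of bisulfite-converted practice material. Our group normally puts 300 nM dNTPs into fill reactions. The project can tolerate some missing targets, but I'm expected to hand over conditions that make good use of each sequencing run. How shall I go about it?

The setting I most need to pin down is the dNTP level. I'd instinctively keep it high, but in this chemistry 500 nM can give a smaller share of reads with inserts than 5–50 nM, where up to roughly 60% have one. Other labs' results are mixed, so I'll treat 50 nM as my starting recipe and test it against 5, 300 and 500 nM. With duplicates, that makes eight tubes.

Each tube gets 100 ng of converted DNA and 25 pM of each probe in 16 µL of 0.85× Ampligase buffer. I'll heat for 3 minutes at 98 °C and 30 minutes at 85 °C, then hybridize at 54 °C for an hour and at 50 °C for another.

Next I'll add preheated mix to make 25 µL at the assigned dNTP concentration. For the rest I'll use 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. The fill runs for 16 hours at 50 °C. I mustn't economize here, because filling for two hours, dropping to 10 ng or capturing at 57–60 °C would each cost more than half of the best insert fraction.

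Afterward I'll clean up with 1.8× AMPure beads, remove linear DNA with exonucleases I and III, and run the PCR.

Picking the most concentrated library would be easy, but empty circles contribute to that number. I'll sequence all eight and mark reads with fewer than five bases between the arms as empty. With depth equalized, I'll tabulate insert fraction, unique on-target molecules and coverage. I need coverage in there because 5 nM can reach fewer targets than 50 nM.

If a low level wins, that's what I hand over. If 300 nM does as well, we keep it. A gain in insert fraction alone means trying size selection, and poor results everywhere mean redesigning probes. Should there be no sequencing slot for the comparison, I'll write 50 nM into the protocol.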